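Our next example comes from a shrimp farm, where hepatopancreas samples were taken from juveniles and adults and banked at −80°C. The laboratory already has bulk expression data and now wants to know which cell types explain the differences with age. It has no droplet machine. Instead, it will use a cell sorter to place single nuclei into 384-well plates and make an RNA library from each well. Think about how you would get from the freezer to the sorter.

Most of you would reach for 0.03% Tween-20 and chop for ten minutes. But ask what that detergent will meet. Once this frozen organ thaws in buffer, its nuclei are already out. Tween reaches them directly and can degrade them beyond use, and you should not count on enzyme inhibitors to save them. Switching to plates changes nothing, because the damage happens before sorting.

So leave the detergent out, and skip the lysis incubation. Put 10 to 50 mg, still frozen, into 1 mL of ice-cold buffer containing about 75 mM NaCl, 5 mM Tris at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. Give it one minute with scissors, half a minute with a P1000 and half a minute with a P200. Nozzles clog too, so use a 40 µm strainer and then a 20 µm one. Wash in cold buffer with RNase inhibitor, spinning at 500 g for five minutes.

The evidence here is only qualitative, so stain a practice sample and look for smooth outlines. If nuclei are scarce, remember that you may have destroyed them. Chop more only when you can see them stuck in tissue.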